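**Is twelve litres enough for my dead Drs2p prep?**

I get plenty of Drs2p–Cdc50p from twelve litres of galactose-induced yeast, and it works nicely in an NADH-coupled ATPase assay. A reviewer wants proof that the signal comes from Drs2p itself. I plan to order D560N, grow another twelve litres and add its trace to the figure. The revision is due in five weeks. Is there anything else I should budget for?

A flat trace from that prep could look like proof when the cuvette simply contains hardly any complex. D560N greatly lowers expression of both Drs2p and Cdc50p. Anything that purifies by sticking to them disappears too, so you would not know whose activity you had removed.

Order E342Q as your control. It is blocked at dephosphorylation, keeps Cdc50p and gives as much protein as wild type. You only need D560N if the phosphoenzyme must be absent.

First blot small parallel cultures for both subunits, loading equal membrane protein. Then compare pilot eluates from equal culture volumes with wild-type dilutions. Divide twelve litres by the mutant's fractional yield to get your volume. The D560N shortfall has no established fold value, so you would have to measure it.

Record traces with and without phosphatidylinositol-4-phosphate, always including phosphatidylserine. E342Q should show ordinary background and no stimulation. Avoid concentrating a scarce mutant to match, because that also concentrates contaminants that bind the resin independently. Finally, confirm that your control fails to rescue a drs2 deletion.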